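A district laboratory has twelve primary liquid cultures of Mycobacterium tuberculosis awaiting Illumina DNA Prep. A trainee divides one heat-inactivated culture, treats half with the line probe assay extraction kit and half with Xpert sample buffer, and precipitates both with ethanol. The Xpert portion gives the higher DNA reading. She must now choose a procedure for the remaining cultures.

**Does alkaline lysis rule out the line probe kit, GenoLyse?**

No. Although tagmentation needs double strands, GenoLyse followed by ethanol precipitation and bead clean-up can give sequencing comparable to CTAB extraction.

**Should the higher reading decide?**

No. Xpert buffer extracts can show high yields and still fail library preparation. Each reagent needs its own test.

**What should she do?**

She should bead-clean the GenoLyse extract, screen by PCR for a roughly 600 bp mycobacterial target, and confirm library quality, mapping and depth. Evidence is thin, so she should pilot several cultures.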